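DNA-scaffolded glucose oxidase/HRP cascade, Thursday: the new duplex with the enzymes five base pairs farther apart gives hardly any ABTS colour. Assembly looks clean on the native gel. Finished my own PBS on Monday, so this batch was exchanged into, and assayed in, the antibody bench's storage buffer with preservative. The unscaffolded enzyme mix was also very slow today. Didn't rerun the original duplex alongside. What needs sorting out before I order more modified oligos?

The buffer needs sorting out first. The preservative in antibody storage buffer is usually sodium azide, often at 0.02 to 0.1%, and azide inhibits HRP. That would explain why the unscaffolded mix was slow too, which spacing can't, and a native gel would still look clean. So far I have no evidence against the new duplex.

I'll read the label, make fresh PBS, and test stock HRP in both buffers with about 1 mM ABTS and 0.1 mM hydrogen peroxide, following absorbance at 414 nm for a few minutes. Around 1 nM enzyme should be plenty. If it's fast in PBS and slow in the borrowed buffer, that settles it.

If it's slow in both, the HRP stock or ABTS is next in line, and I'll replace them one at a time. If it's fast in both, I'll add glucose oxidase and use glucose in place of peroxide to test the first step. Freshly dissolved glucose should stand for several hours or overnight, since the enzyme only uses the beta anomer. The pH is worth checking as well, because ABTS turnover drops as the buffer gets more alkaline.

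Azide inhibition is largely reversible, so the batch can probably be rescued with two passes through desalting columns or thorough dialysis into fresh PBS. I'll only use material that hasn't seen glucose, because azide can permanently inactivate HRP during turnover. Then I'll remeasure the concentration and check it directly with peroxide. If activity stays low, I'll reassemble from conjugates that never met that buffer.

The comparison I need before ordering is the new duplex, the original duplex and the unscaffolded mix on one plate, in the same buffer at matched enzyme concentrations, with triplicate initial rates and a no-glucose blank. If the controls recover and only the new duplex stays slow, I'll check each of its enzymes separately for conjugation damage. Only if both are active is a spacing series worth buying, bearing in mind that five base pairs also rotates the attachment point about half a turn.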